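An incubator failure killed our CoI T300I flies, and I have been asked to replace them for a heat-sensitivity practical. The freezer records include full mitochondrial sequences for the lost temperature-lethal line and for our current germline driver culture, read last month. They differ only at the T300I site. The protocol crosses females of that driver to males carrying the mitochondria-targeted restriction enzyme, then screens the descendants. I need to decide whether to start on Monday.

I should start on Monday and follow the protocol as written. A remade allele can lose its phenotype when the new mother supplies a different mitochondrial background, as when the common CoIII proline 109 replaces the leucine that T300I needs to be lethal. But our driver already matches the lethal line everywhere else, so it has that leucine, and it is the mother in this cross. I have no reason to seek another donor. I will identify homoplasmic T300I isolates as usual, keep the driver as my control, and expect deaths within five days at 29 °C.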